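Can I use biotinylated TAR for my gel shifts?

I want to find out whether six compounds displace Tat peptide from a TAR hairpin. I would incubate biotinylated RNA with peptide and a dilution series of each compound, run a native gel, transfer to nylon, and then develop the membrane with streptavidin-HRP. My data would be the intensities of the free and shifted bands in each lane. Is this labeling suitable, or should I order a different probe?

Keep the biotinylated probe and run the gels as you describe. Biotinylated TAR allows displacement in this format.

The label is a problem in Tat-TAR TR-FRET, where streptavidin shares the well with both partners during the measurement. There, biotin-streptavidin detection gives strong signal even if the RNA lacks its binding bulge, so choosing the brightest reagents leads you astray. The cause isn't established, but you don't need to know it. Your streptavidin arrives after the complexes have formed, separated and been transferred. By then it cannot change which band an RNA molecule is in.

Include the ordinary lanes: RNA alone, RNA with peptide and vehicle, and the complex with excess unlabeled wild-type or bulge-deleted RNA. The wild-type competitor should reduce the shift, while the mutant should leave it in place. After subtracting background, calculate the fraction bound as shifted/(shifted + free), using an exposure that doesn't saturate the bands. Plot that fraction against compound concentration.

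There is no need for a new probe, so go ahead with streptavidin-HRP.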